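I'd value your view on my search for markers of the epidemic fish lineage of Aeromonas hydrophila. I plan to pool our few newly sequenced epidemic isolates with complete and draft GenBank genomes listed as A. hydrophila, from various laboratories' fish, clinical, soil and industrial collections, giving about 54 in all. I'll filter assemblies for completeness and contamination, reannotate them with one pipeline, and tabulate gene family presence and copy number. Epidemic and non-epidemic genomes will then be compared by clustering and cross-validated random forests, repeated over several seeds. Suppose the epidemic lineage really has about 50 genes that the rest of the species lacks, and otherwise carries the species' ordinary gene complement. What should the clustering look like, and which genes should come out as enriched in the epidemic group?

Expect a tight epidemic cluster, but probably also some distant outliers, and an enriched list containing your 50 genes plus ordinary A. hydrophila genes.

What gives me pause is "listed as A. hydrophila". Aeromonas species are hard to distinguish biochemically or by 16S, and deposits under this name include relatives such as A. dhakensis. Completeness and contamination filters will pass a good genome of the wrong species. Any such genomes all land in your non-epidemic group, where they can differ by hundreds of gene families and dominate the deepest split. Normal A. hydrophila genes that they lack will then look enriched in the epidemic group. Your 50 should still discriminate best, but the extras grow with the mislabelled fraction, and cross-validation and new seeds will simply reproduce them.

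I would first calculate average nucleotide identity against the type strain, retain genomes above roughly 95–96%, and check borderline ones on a core-genome tree. After that, the epidemic lineage should sit within the species, with those 50 genes as its clear markers.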